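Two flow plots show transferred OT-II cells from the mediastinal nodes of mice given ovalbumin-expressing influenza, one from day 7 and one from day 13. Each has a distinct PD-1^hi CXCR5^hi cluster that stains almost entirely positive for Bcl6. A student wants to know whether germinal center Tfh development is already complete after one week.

A positivity threshold sits just above naive cells. Priming lifts Bcl6 past it to an intermediate level, and B cell-dependent maturation lifts it far higher. Both stages can occupy this cluster, so matching percentages cannot separate them, whereas mean intensities can.

Intermediate PD-1+ CXCR5+ cells represent the primed level. Hence the intensity ratio (cluster − naive) / (intermediate − naive) should approximate 1 on day 7 and greatly exceed it by day 13. Require that excess, plus histologically confirmed germinal centers, before declaring maturity. Evidence across labs is inconsistent, so test this on both harvests.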